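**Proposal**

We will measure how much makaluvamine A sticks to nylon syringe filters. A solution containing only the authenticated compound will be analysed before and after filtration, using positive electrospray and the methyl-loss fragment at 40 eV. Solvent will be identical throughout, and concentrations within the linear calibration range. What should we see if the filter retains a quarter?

**Review**

I paused over the reliance on a collision product, since energised molecules can reorganise and shed groups that they never carried. Methyl-free members of this alkaloid family can lose •CH₃, apparently through rearrangement of the core, so the loss cannot prove N-methylation in an unknown.

That error requires a structure to be in question, however. Your vial holds one known compound, and you are asking only how much remains. Some of the departing carbon may well come from the core, but it will do so in the same proportion before and after filtration. Expect the peak area to fall by a quarter, and use the methyl-loss fragment as proposed.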